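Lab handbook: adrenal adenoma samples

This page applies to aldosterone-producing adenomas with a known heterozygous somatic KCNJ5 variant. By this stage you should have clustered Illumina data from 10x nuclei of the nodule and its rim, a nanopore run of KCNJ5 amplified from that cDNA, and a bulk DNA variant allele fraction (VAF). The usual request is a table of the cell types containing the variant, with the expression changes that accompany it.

1. Export Illumina's KCNJ5 barcode and UMI pairs for retained nuclei, because they corroborate individual molecules.

2. Build a permissive nanopore set matching barcodes and a strict set matching whole pairs. This step matters most, because barcodes alone can yield implausibly many mutants despite consensus calling.

3. Genotype each set through quality-weighted UMI consensuses, so that PCR copies count once.

4. Compare mutant fractions with 2 × VAF × mean(1 − 0.5^n), where n counts molecules per called nucleus. Tighten read and UMI cutoffs after a severalfold overshoot, which points to artifacts. No universal cutoffs are established.

5. Fill in the table from strict calls only, since false calls can invent carrier populations. Mark sparse types unresolved.

6. Test DNA before discarding strict calls in unexpected cells, such as macrophages. Your expectation could be wrong, and the equivalent question about microglia in cortical dysplasia still divides labs.

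7. Use permissive calls solely for expression comparisons within carrier types, where extra nuclei add power. Some calls remain false, so verify each effect's direction with the strict set.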